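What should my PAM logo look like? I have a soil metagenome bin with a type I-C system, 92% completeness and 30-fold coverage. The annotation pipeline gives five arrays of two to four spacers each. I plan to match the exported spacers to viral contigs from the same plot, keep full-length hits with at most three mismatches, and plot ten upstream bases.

Best answer: Your logo is positioned by edges that were inferred from very few repeats. Finders can underestimate a repeat in that situation, probably because divergent end copies weigh heavily, and the missing piece is then counted as part of each spacer.

The evidence is thin and comes from type I-B, so for your bin it is only a suspicion. With correct edges and enough targets, expect a short motif touching the protospacer's 5′ end. With extra 5′ bases, expect few hits and a flat or misleading logo. The PAM would lie inside the supposed protospacer, where no wider flank can reach it.

You can tell which beforehand. Orient the distinct spacers of each repeat family and make logos of the spacers themselves, anchored at each end in turn. Both ends should be variable. If one shows several nearly constant positions in a row, give that block back to the repeat, check that the internal repeats match one another, and search with the shortened spacers.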